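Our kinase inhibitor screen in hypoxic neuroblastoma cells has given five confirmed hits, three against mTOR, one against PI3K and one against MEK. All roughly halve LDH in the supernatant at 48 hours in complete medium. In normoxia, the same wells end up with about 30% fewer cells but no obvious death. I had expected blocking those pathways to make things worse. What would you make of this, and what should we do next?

I suspect your hits protect by reducing energy demand. In serum, PI3K, mTOR and MEK all drive protein synthesis, a major ATP expense, so inhibiting them may let hypoxic cells manage on glycolysis. Cutting growth signals harms some lines instead, so test this in yours. Inhibited wells also have fewer cells, each using less glucose, and reach starvation or acidosis later. Energy conservation can be real protection, but it may only delay death in a closed well.

Some of the effect could also be arithmetic. Having 30% fewer cells means less LDH to release, although the growth difference may be smaller in hypoxia.

I would work through it in this order:

1. Check that the fraction dying really falls. Express released LDH against total LDH for each treatment, and confirm with Hoechst and propidium iodide counts without washing off floaters. Add each compound to lysate to exclude assay interference.

2. Measure puromycin incorporation and ATP per unit protein at about 12 hours, with 5 µg/mL cycloheximide as a comparator. If it also reduces death, and your hits slow translation and preserve ATP, energy saving is the likely mechanism.

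3. Measure glucose, lactate and pH at 24, 36 and 48 hours, and follow death to 72 or 96 hours. If treated wells die later but at the same glucose level, the drugs are postponing exhaustion.

4. Mimic the growth effect. Seed vehicle wells at 50%, 70% and 100% of normal density, and include an unrelated cytostatic such as aphidicolin at a nontoxic dose. Plot percentage death against total cell number and look for hits that fall below that curve.

5. Take depletion out of the comparison. Maintain glucose and pH with extra medium or pre-equilibrated feeds. If vehicle death disappears, your screen was largely measuring medium exhaustion. Then test the hits in a short oxygen-glucose deprivation, adding them at onset so cell numbers are equal.

6. For anything that still protects, compare the dose response with target inhibition, using phospho-S6, phospho-AKT or phospho-ERK, and check regrowth after reoxygenation and washout. Confirm genetically, for example with Raptor knockdown.

The first four fit into one experiment, which I would do before any further mechanistic work. If growth explains everything, rescreen in differentiated cells with a cell count in every well, first checking that hypoxia still injures them if you lower the serum.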